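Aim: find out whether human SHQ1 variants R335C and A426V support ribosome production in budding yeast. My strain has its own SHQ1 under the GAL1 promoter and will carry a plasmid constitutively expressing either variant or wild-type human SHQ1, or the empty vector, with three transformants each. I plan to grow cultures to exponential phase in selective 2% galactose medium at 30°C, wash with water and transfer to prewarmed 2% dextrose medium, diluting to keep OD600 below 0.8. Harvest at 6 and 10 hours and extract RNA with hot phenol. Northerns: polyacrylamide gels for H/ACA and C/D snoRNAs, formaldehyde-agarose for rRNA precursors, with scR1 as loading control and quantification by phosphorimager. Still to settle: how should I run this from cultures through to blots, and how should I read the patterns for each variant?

Let's start with the clock, because dextrose stops transcription quickly but leaves existing yeast Shq1 behind. Could that cover for the variants? At roughly 1.5 to 2 hours per doubling, we dilute it about tenfold by 6 hours and 30- to 100-fold by 10, with degradation on top. Existing snoRNAs must also dilute, so 6 hours may understate a defect. Complete masking at 10 hours would need both a large excess and a stable protein, and we would recognise it because the empty vector would look healthy too.

So we run it as planned, adding a time-zero sample, maintaining selection and freezing pellets promptly. We load roughly 5 µg of RNA and probe for snR30 and snR10, C/D controls U3 and U14, scR1, and the ITS1 and ITS2 spacers. We extend depletion only if the empty vector retains its H/ACA RNAs.

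We expect the empty vector to lose H/ACA RNAs, keep C/D RNAs, accumulate 35S and often 23S, and lose 20S, most clearly at 10 hours. Wild-type human SHQ1 sets our rescue benchmark. For each variant, matching the vector means severe loss of function, an intermediate pattern means partial function, and matching wild type means it supports processing under these conditions.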